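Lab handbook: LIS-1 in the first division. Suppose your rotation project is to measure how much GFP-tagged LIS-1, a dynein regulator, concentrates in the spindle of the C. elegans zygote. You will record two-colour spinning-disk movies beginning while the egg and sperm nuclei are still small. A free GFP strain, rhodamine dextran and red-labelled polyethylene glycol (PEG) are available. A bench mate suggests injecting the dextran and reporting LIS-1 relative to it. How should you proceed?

Use the embryo's early GFP intensity as your reference. Dextran collects in the spindle region of early C. elegans embryos after nuclear envelope breakdown (NEBD), and dividing by it makes enrichment look too small.

1. Correct for background and bleaching, since both distort comparisons between early and late frames.
2. Average three circles, 13.6 µm wide, in the embryo before the nuclei grow. This supplies a reference that later spindle events cannot alter.
3. Record mean spindle intensity in each frame. Mask bright centrosomes with circles 4.09 µm wide so that the poles do not dominate.
4. Divide step 3 by step 2. This is the essential step, because it keeps the polymer out of the result.
5. Separately, set LIS-1's spindle-to-cytoplasm ratio at peak intensity against free GFP's highest ratio 2–3.5 minutes after NEBD. This shows whether LIS-1 exceeds a passive protein.

Continue only if you need an injected reference, trying PEG first.

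6. Inject the tracer, diluted in 1× phosphate-buffered saline, into the gonads of free GFP worms. Allow at least three hours at 22 °C for it to reach embryos.
7. Film a few embryos and read both spindle-to-cytoplasm ratios roughly two to four minutes after NEBD. Wait for GFP to plateau, because it starts out concentrated in the nucleus.
8. Keep the tracer if it agrees with GFP near one. A clearly higher tracer would shrink enrichment and a clearly lower one would inflate it, so discard either. If both are equally elevated, examine accessible volume or optics before interpreting anything.

A new student may ask, "Can I count on our PEG working?"

No. At least one PEG tracer does not collect in the spindle of these embryos, but there is no guarantee that ours will mimic a passive protein. Measure LIS-1 with steps 1–5, and add PEG only once it passes step 8.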